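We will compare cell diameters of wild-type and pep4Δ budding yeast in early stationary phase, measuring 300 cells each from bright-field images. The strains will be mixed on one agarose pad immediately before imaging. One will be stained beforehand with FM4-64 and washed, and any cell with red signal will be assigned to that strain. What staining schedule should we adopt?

**Review:** These are ageing cells, some of them mutant, examined at a single time, which made me ask whether a routine wait would mistake slowness for failure. FM4-64 does reach the vacuole late at this stage. Wild type needs about three hours instead of the half hour used in log phase, and pep4Δ and atg15Δ often need more. A study of vacuole shape would have to establish a chase for each strain, or risk reading dye in transit as fragments.

That error requires the score to depend on where the dye has got to. Yours depends only on whether a cell carries it. Signal at the surface, in endosomes or on the vacuole gives the same strain assignment, and diameter comes from bright field. Use the ordinary schedule: 2 µM for five minutes, wash, chase for 30 minutes, then mix and image.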